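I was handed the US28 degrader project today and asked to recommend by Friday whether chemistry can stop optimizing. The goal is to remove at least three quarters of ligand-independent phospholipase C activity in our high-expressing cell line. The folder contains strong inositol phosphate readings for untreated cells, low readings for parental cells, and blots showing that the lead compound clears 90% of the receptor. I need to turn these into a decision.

The usual calculation would equate 90% degradation with 90% inhibition and pass the compound, but that assumes every receptor adds equally to the output. US28 acts as though much of it is surplus, perhaps because the pathway saturates early. I should expect about half the activity to survive, which misses our goal.

How far must we go? I can approximate the surviving signal as S = R(1 + K)/(R + K), where R is surviving protein and K is the relative expression giving half the plateau. Taking K = 0.1 and S = 0.25 gives R near 0.03, or 97% degradation. That constant is thinly supported, and the real requirement could exceed 99%.

I will therefore request a compound titration with blots and inositol phosphate assays on sister wells. I need lysate dilutions for the faint bands, counts normalized to incorporated label, and parental background subtracted. Then I can read the required depletion off our own curve. A vanished band will not count as success. My provisional recommendation is to keep optimizing.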